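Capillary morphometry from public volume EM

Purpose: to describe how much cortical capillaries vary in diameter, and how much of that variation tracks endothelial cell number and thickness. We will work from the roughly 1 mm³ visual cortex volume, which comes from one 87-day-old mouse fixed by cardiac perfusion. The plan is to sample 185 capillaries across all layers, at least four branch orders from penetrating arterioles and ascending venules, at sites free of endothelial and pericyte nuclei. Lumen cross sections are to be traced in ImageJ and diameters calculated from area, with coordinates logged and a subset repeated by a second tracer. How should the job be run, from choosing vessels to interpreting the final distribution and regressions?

Let's follow a capillary through preparation. Anaesthetic can dilate it, the flush replaces blood pressure with pump pressure, and aldehydes and buffer shift water. Osmium stiffens membranes, dehydration and resin shrink tissue, and the knife compresses it.

Could that manufacture our spread? Uniform shrinkage of, say, 15% changes absolute diameters but leaves relative variation and correlations intact. We would need widespread, uneven collapse, which should show as slits, crumpled walls or trapped blood. That is unlikely in tissue preserved well enough for large-scale reconstruction, though we'll record those signs by depth.

Oblique cuts could matter more, since a 45° tilt adds 19% to equivalent diameter. With a volume, we can reslice to within 20° of perpendicular, keeping the error to about 3% or less.

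So we map branch order from both ends, randomly choose 185 eligible segments stratified by layer, and log perpendicular, nucleus-free views. We trace the lumen and outer endothelial boundary, calculate diameter as 2√(area/π), and follow junctions through adjacent sections to count cells. We regress diameter on cell number, thickness and depth, avoiding endothelial area as a stand-in for thickness because it grows with circumference. We expect real variation, with multicellular profiles somewhat wider, and report it as structural association in one fixed cortex.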